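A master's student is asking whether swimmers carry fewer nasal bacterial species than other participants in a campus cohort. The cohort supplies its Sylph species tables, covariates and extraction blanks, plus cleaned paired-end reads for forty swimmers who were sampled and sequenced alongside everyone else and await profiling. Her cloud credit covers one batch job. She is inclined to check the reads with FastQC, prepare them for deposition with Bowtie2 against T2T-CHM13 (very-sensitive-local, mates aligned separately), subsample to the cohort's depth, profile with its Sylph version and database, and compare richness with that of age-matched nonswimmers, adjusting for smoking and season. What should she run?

The swimmers were sampled and sequenced with everyone else, so a laboratory batch effect is unlikely to masquerade as an effect of swimming. Matching the Sylph version and database removes another source of difference, the extraction blanks serve both groups, and FastQC alters no reads. The Bowtie2 step is different. Although intended for deposition, it sits upstream of profiling, so only the swimmers' already cleaned reads would pass through it.

Very sensitive local alignment can flag a read on a short stretch of similarity, sending some microbial reads out with the human ones. That is reasonable for protecting privacy, but species near Sylph's detection limit rest on few k-mers, and losing some could make swimmers look poorer, exactly as hypothesized. Filtering mates separately can also leave orphans or files out of register.

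The bias could run the other way too. Nasal samples are rich in human DNA, and if much survived the cohort's cleaning, removing it before subsampling would give swimmers more bacterial reads at the same nominal depth. The net effect is uncertain and may be small, but it would coincide completely with swimming status, so neither age matching nor adjustment for smoking and season could remove it. The nonswimmers are available only as tables and cannot be filtered to match, and a single batch job leaves no room for a rerun.

She should therefore take Bowtie2 out of the analysis path. The job should run FastQC, subsample the cleaned reads as supplied to the cohort's depth with pairs intact, and profile them with the cohort's Sylph version, database and settings. The stricter human screen can run last in the same job, on a separate copy used only for deposition. The richness comparison can then proceed as planned, with the blanks applied identically to both groups.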